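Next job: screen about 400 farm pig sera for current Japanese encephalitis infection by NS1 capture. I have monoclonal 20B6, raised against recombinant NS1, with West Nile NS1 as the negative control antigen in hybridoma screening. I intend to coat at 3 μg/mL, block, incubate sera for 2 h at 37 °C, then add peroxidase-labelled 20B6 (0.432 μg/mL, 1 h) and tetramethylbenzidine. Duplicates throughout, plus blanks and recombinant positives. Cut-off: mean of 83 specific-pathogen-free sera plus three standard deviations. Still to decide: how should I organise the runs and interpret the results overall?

NS1 is secreted by infected cells as an oligomer, so one monoclonal can both capture and detect it. It circulates around the time of viraemia, which lasts only days in pigs, and is then cleared or masked by antibody. The assay therefore detects current or very recent infection. Cross-reaction with a related flavivirus could mislead, but 20B6 was screened against West Nile NS1, a close relative, which makes that much less likely.

Forty sera in duplicate per plate leaves 16 wells for blanks, recombinant positives and negative sera, so 400 samples need ten plates, plus about three for the 83 reference sera. I will mix farms across plates, use one conjugate batch, and fix the development time. The reference sera will be run at the same dilution and alongside the samples, with shared controls linking the plates. Plates with failed controls, discordant duplicates and borderline sera will be repeated.

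If negatives are roughly normally distributed and resemble the reference sera, the cut-off should give around one chance positive or fewer in 400. Skewed backgrounds could add a few, so I will retest every reactive serum, with RT-PCR as confirmation if positives are scarce.

Repeatably reactive pigs will be reported as NS1-positive, indicating current or very recent infection. Negatives had no detectable antigen that day, although they may have been infected earlier. I will give the proportion positive overall and by farm, with confidence intervals.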